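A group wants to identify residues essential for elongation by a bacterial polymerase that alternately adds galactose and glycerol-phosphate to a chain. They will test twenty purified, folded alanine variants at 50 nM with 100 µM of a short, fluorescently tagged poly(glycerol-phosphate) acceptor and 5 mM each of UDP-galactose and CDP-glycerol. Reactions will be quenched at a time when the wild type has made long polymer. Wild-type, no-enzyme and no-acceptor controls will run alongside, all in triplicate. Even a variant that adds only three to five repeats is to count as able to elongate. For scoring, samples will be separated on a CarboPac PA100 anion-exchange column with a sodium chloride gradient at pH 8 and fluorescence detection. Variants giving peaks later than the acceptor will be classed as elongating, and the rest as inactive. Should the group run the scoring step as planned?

The variants are folded, so a loss of activity is unlikely to reflect gross structural damage. Each donor is in fiftyfold excess over the acceptor, enough for long chains, and neither will appear in the fluorescence trace. The no-enzyme and no-acceptor controls should expose impurities and background peaks. I am therefore fairly comfortable with the reactions, but the scoring also requires every elongated product to elute later than the acceptor.

Does adding a repeat necessarily strengthen binding to this column? Each one brings a phosphate, which favours retention, but also a galactose, which is uncharged at pH 8. The acceptor is poly(glycerol-phosphate), with closely spaced charges, so extension raises total charge while lowering charge density. Anion-exchange retention depends on both, and the fluorescent tag may contribute interactions of its own that a sugar-rich extension weakens. The first few repeats could consequently leave retention almost unchanged or even reduce it. I cannot predict the balance from the structures alone.

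Long wild-type polymer might carry enough total charge to elute late regardless, so a convincing positive control would not tell me where a product with three to five repeats runs. If those products fall under or ahead of the acceptor peak, a slow but functioning variant will be scored inactive in all three replicates. The group would then call its residue essential for elongation, although the variant had met their own definition of elongating. Partial activity is a common result of alanine substitution, so this could affect several of the twenty.

I am not sure that the short products will be misplaced, but the main conclusion depends on their position, and it is cheap to establish. I would not run the scoring as planned. I would first quench wild-type reactions at early times, confirm products with three to five repeats by mass spectrometry, and locate them on this gradient. The variants should then be scored against those positions, wherever they fall, or by mass spectrometry if the column cannot separate them from the acceptor.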